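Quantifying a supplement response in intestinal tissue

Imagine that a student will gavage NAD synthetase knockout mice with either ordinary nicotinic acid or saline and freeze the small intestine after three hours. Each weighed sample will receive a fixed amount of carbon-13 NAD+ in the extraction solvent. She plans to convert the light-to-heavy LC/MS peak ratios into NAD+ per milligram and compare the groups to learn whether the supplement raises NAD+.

A hasty verdict would fault this design for combining isotopes with a synthetase knockout, and would wrongly discard a sound measurement. The intestinal response in such mice is missed when the animals receive ring-labeled nicotinic acid and only labeled NAD+ is counted, since the increase is in the unlabeled form.

Here the animals receive no label. The heavy NAD+ enters after the tissue has been collected and serves to correct for extraction losses and differences in ionization. The light peak represents the tissue's whole NAD+ pool, whatever route produced it, and the saline group supplies the baseline.

The student should proceed as planned. She divides each light peak area by the internal standard's area, reads the amount from a calibration curve prepared with the same quantity of standard, and divides by the mass of tissue extracted. She then calculates the difference between the supplemented and saline means, with its confidence interval. An interval wholly above zero shows that nicotinic acid raised intestinal NAD+, and the difference gives the size of the effect.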